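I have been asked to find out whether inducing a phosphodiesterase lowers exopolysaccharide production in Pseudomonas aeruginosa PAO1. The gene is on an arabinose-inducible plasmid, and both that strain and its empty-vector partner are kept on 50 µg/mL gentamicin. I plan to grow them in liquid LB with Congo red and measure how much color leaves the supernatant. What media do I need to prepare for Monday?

Above all, I must make the assay broth without gentamicin. The antibiotic precipitates Congo red in LB, and although that is a bench observation with no controlled comparison behind it, I will design around it. If I simply added dye to selective broth, insoluble dye would join the pellet and I would score it as polysaccharide.

I will incubate the cultures unshaken at 37°C for 3 days, vortex and pipette them until uniform, spin at 14,000 g for 5 minutes, and read the supernatant OD490. Percent bound is 100 × [medium − (sample − blank)] / medium. Here the medium is bacteria-free dye broth, and the blank is a dye-free wild-type culture handled identically.

Without selection, equal binding in my two strains could just mean that the plasmid has gone, so I will count endpoint colonies on agar with and without gentamicin.

For Monday I need those plates, broth with 50 µg/mL gentamicin for maintenance only, and antibiotic-free Lennox LB with arabinose and 40 µg/mL Congo red, reserving some before adding dye for the blank.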